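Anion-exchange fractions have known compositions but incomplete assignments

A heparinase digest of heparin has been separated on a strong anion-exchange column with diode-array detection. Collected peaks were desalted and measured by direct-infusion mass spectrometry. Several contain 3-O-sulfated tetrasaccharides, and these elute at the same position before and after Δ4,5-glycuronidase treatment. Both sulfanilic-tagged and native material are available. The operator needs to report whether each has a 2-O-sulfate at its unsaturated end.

The likely causes are a terminal 2-O-sulfate or a tetrasaccharide that is simply a poor glycuronidase substrate. The second is common whatever the instrument. In bovine material, allow for half or more of the species with a free 2-OH resisting, although that estimate is rough. Complete digestion of a standard does not distinguish the causes.

To resolve them, remove the sulfate directly with Δ4,5 2-O-sulfatase.

1. Hold back the native material. Take 100 µL of tagged digest and dilute it three- to fivefold into 5 mM sodium phosphate, pH 7.0. React it for 24 hours at room temperature with only the sulfatase, using 20 milliunits. Prepare an untreated control and preferably an authentic 2-O-sulfated tetrasaccharide.

2. Repeat the separation at 265 nm, then collect, desalt, and infuse the peaks that change. A positive result pairs a shrinking parent with a product lighter by 79.96 Da, or 79.96 divided by the charge in m/z once adducts are accounted for. The two must elute apart, since ionization alone can strip sulfate. No change suggests a free 2-OH.

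3. If nothing new appears, check whether an existing peak grew. Trace isomers by comparing decreases and increases in fractions of differing makeup. A partly consumed peak may hide two isomers.

4. Inject native compounds and references with and without the terminal sulfate under identical conditions. Expect sulfation to displace the maximum near 232 nm roughly 2 nm downward.

5. Report a firm assignment only when the spectral and sulfatase findings match. Glycuronidase cleavage of another aliquot strengthens a free 2-OH call, but continued resistance after desulfation does not overturn a positive result.

The procedure covers only this position and excludes saturated ends. Experience is confined to Flavobacterium enzymes, the tag's influence is uncertain, and the resistance should not be assumed for hexasaccharides. Check consequential new structures against standards or by NMR.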